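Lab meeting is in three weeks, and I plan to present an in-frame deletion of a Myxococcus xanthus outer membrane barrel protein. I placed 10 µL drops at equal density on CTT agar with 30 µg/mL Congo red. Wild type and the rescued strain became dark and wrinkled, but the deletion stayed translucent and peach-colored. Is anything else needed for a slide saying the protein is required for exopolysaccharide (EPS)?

Compare colony counts with and without Congo red, and try two other stains, before writing that slide. Losing an outer membrane protein can make 30 µg/mL inhibitory, so your translucent spot may just contain fewer cells. Rescue is expected whether the gene supports EPS or dye resistance.

Dilute each strain in tenfold steps and plate three replicates on CTT with 1.5% agar, both plain and dyed. After five days at 33°C, calculate colony-forming units per mL and take the ratio of dyed to plain. The wild-type ratio divided by the deletion's tells you how many times more sensitive the deletion is. This effect is sparsely documented, so let your counts decide.

On the same day, spot onto 0.5% agar with calcofluor white (50 µg/mL) and, separately, trypan blue (20 µg/mL). Include an EPS-deficient control, which should barely stain, and confirm even growth.

Two weak stains would support reduced EPS, whether or not the strain is also sensitive. With normal stains and depressed counts, title the slide "Congo red sensitivity without detectable EPS loss."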